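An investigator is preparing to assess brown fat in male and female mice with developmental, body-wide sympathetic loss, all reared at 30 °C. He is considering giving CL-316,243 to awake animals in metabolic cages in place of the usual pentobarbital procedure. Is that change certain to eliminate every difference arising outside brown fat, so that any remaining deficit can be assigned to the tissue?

No, although the change is the right one. Under pentobarbital, such mice can show a large deficit despite brown fat that tests normal. Awake testing can remove most of it, but males may retain some, and the response still depends on delivery of drug, oxygen and fuel.

He should record awake at 33 °C, giving saline and then 1 mg/kg CL after 90 minutes of acclimation. He should compare weight-adjusted responses within each sex over minutes 40–180 from saline, and attribute a remaining deficit to brown adipocytes only if isolated cells also respond poorly.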